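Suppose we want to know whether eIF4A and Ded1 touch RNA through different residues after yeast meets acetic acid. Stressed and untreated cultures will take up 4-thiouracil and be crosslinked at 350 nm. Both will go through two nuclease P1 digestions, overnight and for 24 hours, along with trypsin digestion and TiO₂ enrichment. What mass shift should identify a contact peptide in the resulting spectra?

In data made this way, the most frequently identified adduct has two phosphates, one more than the enzyme's chemistry predicts.

Follow the masses. P1 cuts RNA to 5′-monophosphates, and 4-thio-UMP weighs 340.0130 Da. Subtracting H₂S gives the expected crosslink:

340.0130 − 33.9877 = +306.0253 Da.

That adduct occurs, but stopping there leaves out the more frequent one, which also contains HPO₃:

306.0253 + 79.9663 = +385.9916 Da.

Phosphorylation of a crosslinked peptide gives the same sum, so it would be easy to read this as stress signalling. However, the heavier adduct stays on top after lambda phosphatase removes most ordinary phosphopeptides. The addition is chiefly on the nucleotide, although its origin has yet to be worked out. Call a match a crosslinked phosphopeptide if fragments locate the phosphate on a separate serine, threonine or tyrosine, and run phosphatase and mock controls before interpreting unclear cases.

Being frequent does not tell us how many identifications an adduct will add. Therefore search both conditions with the lighter mass, then with both masses, allowing two missed cleavages at a 1% false discovery rate. If well-covered matches are gained, use both masses for the stress comparison.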